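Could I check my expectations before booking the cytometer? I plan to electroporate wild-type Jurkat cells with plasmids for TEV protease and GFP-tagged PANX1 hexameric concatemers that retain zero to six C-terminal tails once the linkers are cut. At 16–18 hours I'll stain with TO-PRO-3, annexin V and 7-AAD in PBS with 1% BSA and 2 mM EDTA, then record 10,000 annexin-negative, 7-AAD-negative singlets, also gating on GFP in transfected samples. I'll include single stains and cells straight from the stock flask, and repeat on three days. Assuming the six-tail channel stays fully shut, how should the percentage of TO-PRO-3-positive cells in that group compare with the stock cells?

I picture myself as one of these Jurkat cells. The pulse opens holes in my membrane, which reseal within minutes, so those should not admit dye the next day. But I have also been stressed and loaded with plasmid DNA. Over the following hours I may recover and make GFP, or I may make GFP and then begin apoptosis. At 16–18 hours, many of my neighbours will be partway along that second path.

If I am among them, my caspases cut the tails off my own PANX1, since I am wild type. Those channels open and admit TO-PRO-3 whatever the engineered channel does. My membrane is still intact enough to exclude 7-AAD, and I am still green. This would matter little if annexin V removed me from the analysis, as my exposed phosphatidylserine should allow.

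But now I am spun down and placed in PBS with 2 mM EDTA. Annexin V needs calcium to bind, and there is essentially none free. I sit through the staining unlabelled, take up TO-PRO-3 while waiting for the cytometer, and am counted as a healthy transfected cell. Only a few percent of stock cells are likely to be in this state, whereas after plasmid electroporation it could be, roughly, ten percent to several tens of percent.

So I expect the six-tail group to have clearly more TO-PRO-3-positive cells than the stock, even with its channel fully shut. Before booking, I would switch to staining and acquiring in annexin binding buffer (10 mM HEPES, 140 mM NaCl, 2.5 mM calcium chloride, no EDTA) and confirm annexin staining on deliberately apoptotic cells. That should remove most of the excess, although PANX1 can open before a cell becomes annexin-bright. I would therefore use cells electroporated with GFP and TEV as the baseline, and check any remainder with Q-VD-OPh or PANX1-knockout cells.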